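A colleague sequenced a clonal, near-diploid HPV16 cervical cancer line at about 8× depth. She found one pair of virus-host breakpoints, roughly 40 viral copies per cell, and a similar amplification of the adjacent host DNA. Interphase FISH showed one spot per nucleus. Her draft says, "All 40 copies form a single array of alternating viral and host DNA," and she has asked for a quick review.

At 8× depth, unamplified junctions are easily missed, and a virus-only tandem array has just two, however long it is. FISH can merge or miss arrays, and roughly matching copy numbers leave room for another. "All 40" is therefore unsupported. She should probe a single-cutter Southern blot for virus: junction bands represent alternating repeats, while a 7.9 kb band indicates head-to-tail repeats or episomes. Multiplying 40 by the junction bands' signal share estimates the alternating copies. She should check that count by two-color fiber-FISH, including fibers without host flanking signal.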